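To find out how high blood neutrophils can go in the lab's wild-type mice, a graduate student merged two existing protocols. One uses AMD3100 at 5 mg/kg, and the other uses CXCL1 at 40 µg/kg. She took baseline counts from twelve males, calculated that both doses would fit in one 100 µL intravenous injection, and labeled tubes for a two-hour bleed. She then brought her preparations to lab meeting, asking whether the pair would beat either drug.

The shared injection is the serious flaw, because these individually tolerated doses can cause rapid death when given together. She should inject AMD3100 alone and let 20 minutes pass before the intravenous CXCL1, which has been tolerated. Merely switching syringes does not provide that gap.

Little evidence underlies this warning, and labs disagree, so it may not apply to every colony. She should verify the delayed schedule in a few mice by her chosen routes, with humane endpoints set and constant watching after the second dose. Distress means stopping to revisit the doses, routes and delay.

Her comparison also needs vehicle and single-drug groups injected at both times. Counting from the second injection, she should bleed at one, two and three hours, then report absolute neutrophil numbers and each number divided by that mouse's baseline.

The pair should win modestly, at about 10 to 14 times baseline versus around 8. An extra twofold sample dilution should cover this roughly additive gain.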